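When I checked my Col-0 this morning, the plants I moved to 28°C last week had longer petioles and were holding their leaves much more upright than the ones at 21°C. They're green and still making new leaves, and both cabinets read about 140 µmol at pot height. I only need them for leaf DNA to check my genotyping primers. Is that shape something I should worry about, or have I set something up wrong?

That shape is normal, and nothing suggests you've set anything up wrong. Longer petioles and upright leaves are the classic Col-0 response to 28°C, called thermomorphogenesis. Warmth increases PIF4 activity and auxin production, giving a more open rosette that helps the leaves stay cool. It resembles shade avoidance, but your matching readings of 140 µmol are a good growing level.

It makes no difference to genotyping, so you can sample today from either cabinet. Take a piece of young leaf about 3 to 5 mm across and use your usual prep. A quick Edwards extraction is ample: grind in 400 µL buffer, spin, precipitate 300 µL of supernatant with an equal volume of isopropanol, then dry the pellet and dissolve it in 50 to 100 µL of TE or water. Use 1 µL in a 20 µL PCR.

Include a no-template control and, if you have one, a primer pair you already trust. If both pairs fail, try diluting the DNA tenfold, since crude preps often carry inhibitors. For T-DNA genotyping, Col-0 should give only the wild-type band, so you'll need DNA from an insertion carrier to test the border reaction.

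The warm plants will dry out faster and flower earlier, so move them back to 21°C if you want to keep taking leaves for a few weeks.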